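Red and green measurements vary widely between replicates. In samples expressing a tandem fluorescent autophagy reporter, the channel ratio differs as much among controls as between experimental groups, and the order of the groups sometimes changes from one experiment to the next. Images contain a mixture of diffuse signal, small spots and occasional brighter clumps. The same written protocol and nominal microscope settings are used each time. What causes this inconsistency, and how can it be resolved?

The likeliest cause is that the ratio mixes different things. Diffuse signal reflects expression level, small spots are mostly autophagic vesicles, and a few bright clumps, often aggregates or clustered lysosomes, can dominate the total. Reanalyse your existing images first. Subtract background, detect spots in red, exclude saturated objects and score clumps separately. Then report red-only and double-positive spots per cell, averaged by animal or culture. If the controls tighten, the analysis was responsible.

If whole experiments still shift, suspect sample handling. Fixation and neutral mountant can restore GFP that was quenched in lysosomes, so standardise fixation time, mountant and the delay before imaging, or image live. Match age, density and feeding too, and process all groups together in random order.

Microscope drift comes next, since identical settings do not guarantee identical laser output. Warm up the lasers, scan sequentially and image a stable two-colour reference each session. If its ratio moves with your controls, the instrument is contributing.

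Next time, include a starved sample and one with lysosomal degradation blocked, such as 100 nM bafilomycin A1 for two to four hours in cultured cells. If these separate reliably but your groups keep swapping order, any real difference is probably small. If they do not, assess flux by blotting for lipidated LC3 or Atg8 with and without the inhibitor.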